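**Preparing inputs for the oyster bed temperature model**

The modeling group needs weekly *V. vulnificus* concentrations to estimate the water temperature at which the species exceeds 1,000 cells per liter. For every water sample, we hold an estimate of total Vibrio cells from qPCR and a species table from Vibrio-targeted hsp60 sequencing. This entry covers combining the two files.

1. Do not multiply totals by raw read shares. *V. vulnificus*, like *V. cholerae*, probably reads high, around twofold near a fifth of reads, so the threshold would seem crossed too soon. Carrying hsp60 on both chromosomes may contribute, alongside primer affinity.
2. Process an even mixture of counted cells from extraction onward to measure each species' efficiency, its read share divided by cell share.
3. Divide sample shares by these efficiencies, rescale to sum to one, and multiply by the total to obtain concentrations.
4. Validate with uneven mixtures, because evidence is sparse and protocols differ.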